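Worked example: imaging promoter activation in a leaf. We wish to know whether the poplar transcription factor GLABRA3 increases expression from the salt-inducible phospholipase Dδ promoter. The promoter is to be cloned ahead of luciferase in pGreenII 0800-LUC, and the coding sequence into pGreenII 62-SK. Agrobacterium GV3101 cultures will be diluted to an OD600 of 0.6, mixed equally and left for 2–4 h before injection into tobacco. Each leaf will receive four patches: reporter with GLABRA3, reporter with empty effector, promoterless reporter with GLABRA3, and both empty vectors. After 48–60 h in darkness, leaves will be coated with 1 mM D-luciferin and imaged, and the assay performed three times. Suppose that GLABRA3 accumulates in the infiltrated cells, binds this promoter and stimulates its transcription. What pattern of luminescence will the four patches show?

The patch containing the promoter reporter with GLABRA3 will be the brightest. The reporter with empty effector will give a weaker, basal glow, and the two patches with promoterless luciferase will be dark or close to background.

GLABRA3 increases transcription from the promoter, so those cells make more luciferase and emit more light when given luciferin. Without a promoter ahead of luciferase, it has no target through which to raise the signal.

Might wounding, Agrobacterium or tobacco's own factors switch on this stress-responsive promoter? They may well contribute to the basal glow. However, both promoter patches share the same leaf, bacterial density, injection and incubation, so that contribution is present in each. It would hide the difference only by driving the promoter close to its maximum, and nothing here suggests that, especially with GLABRA3 stimulating transcription as supposed.

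The evidence for activation is thus the extra light from reporter plus GLABRA3 over reporter plus empty effector, which should recur in all three experiments even as overall brightness varies between leaves.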